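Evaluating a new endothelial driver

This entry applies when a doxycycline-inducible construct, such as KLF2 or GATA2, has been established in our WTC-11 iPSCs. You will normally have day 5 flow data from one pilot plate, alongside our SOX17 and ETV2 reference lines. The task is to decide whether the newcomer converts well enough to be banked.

1. Cross replating with base medium before judging the construct. Run LaSR basal, mTeSR and plain DMEM/F12, each passaged and unpassaged. A pilot can understate SOX17 about tenfold for lack of passaging, and ETV2 about threefold through medium alone.
2. Passage on day 2 with Accutase, seeding about 18,000 cells/cm² on laminin-511 fragment in 5 µM Y-27632 and doxycycline. Retain untouched and uninduced wells, because the benefit is known mainly from one SOX17 line.
3. Compare starting at 10% confluence with starting near confluence, and vary the replating density, since preferences differ.
4. Only then refine. Try three to five days of induction, doxycycline at 500 ng/mL and above, and E8 versus TeSR maintenance, as each can limit conversion. Try 25 ng/mL FGF2 from day 2 if CD31 is missing.
5. Record VE-cadherin, CD34 and CD31 individually, and count converted cells per starting cell, correcting for the share replated. Percentages can conceal losses.
6. Verify hits functionally and in a second line, because lines vary. Retire constructs that fail throughout despite confirmed expression.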